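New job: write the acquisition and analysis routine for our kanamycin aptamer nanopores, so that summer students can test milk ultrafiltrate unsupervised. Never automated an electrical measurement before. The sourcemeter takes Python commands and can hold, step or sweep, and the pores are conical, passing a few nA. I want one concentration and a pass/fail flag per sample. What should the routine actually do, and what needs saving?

Use voltage steps and read the settled current, which avoids charging transients and the sweep-rate dependence of conical pores. I would have the routine do this:

- Set a fixed current range, such as 100 nA, and integrate over one mains cycle or more. Run one slow ±0.5 V sweep to check the pore and identify the polarity passing less current, normally inner electrode positive.
- Prompt for a blank and five standards in kanamycin-free milk ultrafiltrate, then fit an empirical calibration curve for that pore that day.
- After a fixed incubation, alternate +0.5 and −0.5 V five times, holding for about ten seconds and averaging the last two. Check settling yourself first.
- Convert the fractional change from the preceding blank into concentration, using the low-current polarity. Changes in the aptamer layer's charge density and ion permeability add there but tend to cancel at the other. The balance depends on the pore and salt, so compare both with your milk standards before fixing the choice.
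- Require a wash between samples and a control every five, and return to 0 V on any error.

Keep validity separate from pass/fail. Report "retest" if noise is excessive, the blank doesn't recover or the control misses by over 20%. Otherwise, compare against your limit (150 µg/kg for milk in the EU), allowing for dilution and filtration recovery. Report values outside the calibration as bounds.

Automatically save raw time, voltage and current at both polarities, sample, pore and operator IDs, temperature, settings, calibration, code version and flag reasons. Before handover, test with a 100 MΩ resistor in a shielded box, then with blind spiked milk.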